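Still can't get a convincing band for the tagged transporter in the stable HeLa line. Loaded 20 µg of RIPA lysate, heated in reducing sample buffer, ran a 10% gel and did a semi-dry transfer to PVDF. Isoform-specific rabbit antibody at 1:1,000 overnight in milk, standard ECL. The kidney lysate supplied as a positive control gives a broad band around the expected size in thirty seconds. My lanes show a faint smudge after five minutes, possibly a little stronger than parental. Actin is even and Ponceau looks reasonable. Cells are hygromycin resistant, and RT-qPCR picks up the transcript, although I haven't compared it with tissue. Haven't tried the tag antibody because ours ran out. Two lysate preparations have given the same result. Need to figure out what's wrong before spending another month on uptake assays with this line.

My first suspect is the heating, since transporters often aggregate when boiled, and the supplied kidney lysate may just contain enough to get away with it.

- Split fresh lysate, warming half at 37°C for 30 minutes in sample buffer and heating half as before. Blot the stacking gel too, using wet transfer. A band appearing in the gentler lane settles it.
- Low expression comes next, as hygromycin resistance and transcript don't guarantee protein. Run 30–50 µg of membrane fraction beside parental and transiently transfected cells. If only the transient works, pick new clones.
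- The antibody may miss your construct, so check species reactivity and whether the tag adjoins its epitope. Borrow some tag antibody.

Before committing a month, stain for surface localisation and run one uptake pilot against parental, with and without inhibitor.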